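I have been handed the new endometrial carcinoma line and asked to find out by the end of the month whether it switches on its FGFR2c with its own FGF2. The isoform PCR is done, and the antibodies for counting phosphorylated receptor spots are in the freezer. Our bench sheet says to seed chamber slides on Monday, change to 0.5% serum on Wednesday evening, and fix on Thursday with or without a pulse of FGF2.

Wednesday's change worries me. If these cells need serum to make FGF2, I would erase the loop, yet the pulse would still work and make the negative look convincing. My main wells will therefore stay in 10% serum, with a parallel set in 0.5% for 16 hours. Both get vehicle, FGF2, FGFR inhibitor, or FGF2 plus inhibitor, and I will stain unstimulated wells for FGF2. Evidence is thin and labs differ, with some FGF loops surviving starvation, so I must check ours. I will trust a starved negative only if FGF2 holds up.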